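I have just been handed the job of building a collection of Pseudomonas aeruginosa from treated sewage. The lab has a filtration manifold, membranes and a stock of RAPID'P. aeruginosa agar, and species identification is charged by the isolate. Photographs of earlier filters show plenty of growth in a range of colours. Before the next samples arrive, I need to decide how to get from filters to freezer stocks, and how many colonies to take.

I should pick brown colonies as well as blue and green ones, and restreak them all directly on the same agar before paying for identification.

My instinct would be to choose the cleanest blue-green colonies, as the manufacturer describes. With effluent, that would give me mainly other organisms and leave most P. aeruginosa behind, since it usually has a brown cast. I also cannot assume that anything growing on a filter tolerates the medium underneath. Many of the impostors won't grow on direct contact, while my target almost always will. Weeding them out costs only a day and some plates.

Here is my order of work.

1. I will give the membranes 21 ± 3 hours at 41.5 °C and work from those carrying 10–80 colonies.
2. I will take about 1.5 colonies for each isolate wanted, mixed shades included, because only around two thirds will be the real thing.
3. I will fit up to eight streaks on each fresh plate and use the same incubation.
4. I will keep whatever regrows blue, green or brown. About a quarter of the sectors should stay empty, which is no reason to suspect the agar.
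5. I will send the keepers for MALDI-TOF, as perhaps one in ten will still be wrong, and adjust my picking after the first batch.

These yields have a narrow evidence base, so I want my own check. On several membranes I will identify every colony regardless of colour, with a backup streak on non-selective agar so I can name the dropouts. That gives me true and false positives (TP, FP) and negatives (TN, FN). I will compare sensitivity, TP/(TP+FN), specificity, TN/(TN+FP), and false share, FP/(TP+FP), before and after restreaking. Sensitivity should hold while the false share plunges. If we switch medium or temperature, I will need to verify the benefit again.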